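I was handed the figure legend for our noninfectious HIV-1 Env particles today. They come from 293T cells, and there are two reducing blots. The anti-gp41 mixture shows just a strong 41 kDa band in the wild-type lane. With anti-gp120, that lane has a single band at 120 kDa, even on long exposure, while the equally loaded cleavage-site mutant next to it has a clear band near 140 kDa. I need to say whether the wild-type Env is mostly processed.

Uncleaved gp160 contains the gp120 sequence, so anti-gp120 can reveal precursor that an anti-gp41 mixture misses. That would matter if my wild-type lane held a 120/140 doublet. I would then regard the upper band as probable precursor and test it with an antibody to gp41's membrane-proximal external region.

But my lane has no upper band, and the mutant shows that precursor transfers, resolves and stains on this blot. There is nothing to reassign, so I need no further probe. I'll write that the detectable wild-type Env is predominantly cleaved.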